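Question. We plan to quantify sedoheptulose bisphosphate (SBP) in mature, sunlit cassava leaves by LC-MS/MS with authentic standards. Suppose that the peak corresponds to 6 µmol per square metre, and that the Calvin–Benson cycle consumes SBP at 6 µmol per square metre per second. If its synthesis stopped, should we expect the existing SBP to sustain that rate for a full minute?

Model answer. The calculation equates everything detected with the usable stock, and such totals run high when unavailable material is included. Cassava is a known case. Around half its measured SBP remains unlabelled in ¹³CO₂, reflecting either an inactive pool or a compound that the instrument cannot distinguish, even with standards. An accurate lifetime for the active pool would require the fraction that labels.

We are asked only whether the stock could last sixty seconds, however. Counting the entire peak gives 6 ÷ 6, or one second, and any inactive share can only shorten that. The overestimate could mislead us only if the total appeared sufficient.

No labelling experiment is needed for this question. Use total SBP, report one second as an upper limit, and expect the stock to fall far short of a minute.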